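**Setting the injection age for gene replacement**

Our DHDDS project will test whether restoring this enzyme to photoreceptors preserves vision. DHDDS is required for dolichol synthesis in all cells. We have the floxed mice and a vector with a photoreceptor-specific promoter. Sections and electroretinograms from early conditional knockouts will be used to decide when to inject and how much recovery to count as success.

1. Build the model with the 219-kb BAC-Crx-Cre, confirming its identity with the supplier. The 12-kb promoter Crx-Cre also deletes in pigment epithelium and brain, and can cause whorls, stunting, and early death with essential targets. Our vector cannot repair those tissues, so a useful treatment could appear ineffective or too late.
2. Check a tdTomato cross for labeled photoreceptors, unlabeled pigment epithelium, and any bipolar labeling. Support for this driver choice comes from just one gene pair, so local verification matters.
3. Pair Cre-positive flox/+ with flox/flox mice. Unlinked loci yield one quarter knockouts and one quarter Cre-negative flox/flox controls.
4. Demonstrate enzyme loss by immunostaining, because whole-retina lysates include undeleted cells.
5. Collect histology and electron micrographs at postnatal day 9, electroretinograms near day 15, and histology near day 17. Outer segments can fail within a normally layered retina, and cells may disappear soon afterward.
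6. Time injections so that expression precedes cell loss. Investigate any whorls, poor growth, or abnormal teeth first, since deletion elsewhere would distort the recovery target.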